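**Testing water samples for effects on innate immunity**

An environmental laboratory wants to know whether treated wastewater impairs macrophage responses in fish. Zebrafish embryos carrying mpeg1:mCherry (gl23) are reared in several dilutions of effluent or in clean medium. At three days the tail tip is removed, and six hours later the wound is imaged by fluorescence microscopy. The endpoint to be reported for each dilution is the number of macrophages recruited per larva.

This endpoint requires a neutrophil reporter as well. The gl23 transgene marks a subset of neutrophils alongside macrophages, and neutrophils are most abundant at the wound at about six hours. An effluent that suppresses only neutrophils would lower the red count and could be wrongly reported as harmful to macrophages. Higher resolution and nuclear labels do not help, because the error concerns cell identity.

The procedure is as follows.

1. Breed gl23 fish to mpx:GFP (i114) fish and assay offspring that express both.
2. Use siblings with a single transgene to fix thresholds and check for bleed-through.
3. Collect red and green stacks spanning the full thickness of the tail.
4. Define the same region in every animal, such as the end of the caudal vascular loop to the wound margin.
5. In single optical sections, assign cells to red-only (R), green-only (G) or double-positive (D). Both colors must fill the same outline for D. Resolve superimposed cells separately, and retain red cells containing only green inclusions in R.
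6. For each larva, report **macrophages = R** and **neutrophils = G + D**.
7. For every dilution and the control, tabulate D/(R + G + D). The relative error of a red-channel count is D/R.

At unexposed wounds, expect roughly one labeled cell in seven to be double-positive. If macrophages make up two-fifths of labeled cells, counting everything red overstates them by about a third.

Verify the assignments with a brief timelapse, in which D cells should be rounder, faster and straighter in their paths than R cells. Before declaring a macrophage effect, confirm it with a csf1r reporter, disregarding the pigment cells that it also marks.

The expected overlap derives from a single laboratory and can be as low as a few percent with other lines or injuries. It must be measured locally and never subtracted as a constant.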